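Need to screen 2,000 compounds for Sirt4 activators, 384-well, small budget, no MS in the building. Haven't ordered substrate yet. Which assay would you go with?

I'd go with a two-step fluorogenic assay using an HMG-lysine peptide carrying AMC, developed with trypsin. Sirt4 removes HMG much better than acetyl, and 2,000 compounds fit on seven plates with controls.

Start with 20 µL reactions in black plates, using about 1 µM Sirt4, 0.5 mM NAD+, peptide at or below its measured Km, and 0.01% Triton X-100. Screen at 10 to 20 µM compound in no more than 1% DMSO. Aim for about 10% conversion at 37 °C so that activation has room to show, then add trypsin with nicotinamide and read at 360 nm excitation and 460 nm emission. Run a pilot with and without NAD+ first, looking for a Z′ above 0.5, and read plates before development to flag fluorescent compounds.

The main trap is activation that depends on the dye. Order an unlabelled HMG peptide at the same time, and confirm hits by HPLC or by sending a few samples out for MS.

If your library is rich in blue fluorescent compounds, a longer-wavelength FRET substrate is worth the extra cost. If labelled peptide is too expensive, use a coupled nicotinamide assay with the unlabelled one and counterscreen against the coupling enzymes. Check that those hits increase deacylated product, since HMG peptide can also make Sirt4 release nicotinamide without deacylation.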